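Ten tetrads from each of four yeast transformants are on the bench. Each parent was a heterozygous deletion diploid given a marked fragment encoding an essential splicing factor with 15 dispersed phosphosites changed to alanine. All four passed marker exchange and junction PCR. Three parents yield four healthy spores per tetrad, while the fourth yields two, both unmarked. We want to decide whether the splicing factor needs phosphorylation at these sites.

Start from what each parent could contain. Recombination or repair using the intact homolog can remove substitutions, so a correctly placed marker may accompany either a complete or a partial allele.

If the complete allele is harmless, both kinds can give healthy spores, and the fourth parent has another defect. If it is lethal, the fourth parent may be the only faithful integrant, while the others lost critical substitutions. Both explanations predict these plates, so a majority vote cannot separate them, and no established loss rate can either.

Sequence can help separate them. Read the entire gene from marked haploids of all three healthy families, checking all 15 positions and watching for mixed peaks that suggest an extra wild-type copy. Also sequence the fourth parent's integrated allele. A healthy haploid with only the complete allele shows that these phosphorylations are dispensable here. A partial allele leaves its restored sites untested.

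If sites repeatedly revert, introduce the full allele with its native promoter on a centromeric plasmid. Sporulate, seek deletion haploids carrying it, resequence, and compare with wild type on that vector.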